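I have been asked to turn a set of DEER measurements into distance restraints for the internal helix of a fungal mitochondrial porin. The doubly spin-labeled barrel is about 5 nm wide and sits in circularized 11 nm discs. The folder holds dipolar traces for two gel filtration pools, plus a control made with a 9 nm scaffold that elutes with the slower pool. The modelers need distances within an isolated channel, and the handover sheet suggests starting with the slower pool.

I should hold back the restraints until barrels have been counted in cryo-EM class averages of both pools, and meanwhile favor the faster pool as the isolated channel. If I fit discs containing pairs, I could mistake distances between barrels for helix movement.

My reason is the space available. The bilayer is about 9 nm across, and two barrels need 10 nm. The belt cannot grow, so the second barrel takes the place of 2 × 20/0.6, or roughly 65, lipids. The resulting tight oval could well be the slower species. Its match to the control does not reassure me, because two channels in the larger belt can travel with one in the smaller belt.

That explanation is inferred, and the precedent is slim, so I also want calibrated densitometry, with copies equal to twice the porin-to-scaffold molar ratio. I will have the control imaged too. A small disc can shrink until it holds hardly any lipid, which might disturb the very helix we are trying to locate.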